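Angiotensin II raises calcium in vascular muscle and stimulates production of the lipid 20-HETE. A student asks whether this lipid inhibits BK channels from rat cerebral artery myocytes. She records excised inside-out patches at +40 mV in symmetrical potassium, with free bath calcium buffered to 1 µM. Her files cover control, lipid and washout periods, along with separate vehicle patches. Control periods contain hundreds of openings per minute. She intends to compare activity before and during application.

Question 1. When can a simple before-and-after comparison miss BK inhibition?

Answer. It can fail in cell-attached recordings when the applied agonist mobilizes calcium. Resting channels barely open, and the calcium rise stimulates them while the inhibitory pathway suppresses them, so little net change appears. The remedy there is to establish high cytosolic calcium with ionomycin in a calcium-containing bath and then apply the agonist. Stripping calcium away is less suitable because the inhibitory signaling may depend on it.

Question 2. Does that concern apply to her recordings?

Answer. No, because her patches are excised. The channels' cytoplasmic face sees a buffered solution, so there is no cellular calcium rise to offset inhibition. Voltage is controlled, and openings are plentiful enough for a decrease to show. Ionomycin would contribute nothing, and her intended comparison is correct.

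Question 3. How should she carry out and interpret the analysis?

Answer. First, she should select stable stretches from the control, lipid and washout periods, checking that neighboring segments give similar activity. Second, she should detect openings with the same half-amplitude criterion throughout. Third, she should find NPo = Σ(j × t_j)/T for each period, with t_j denoting the time during which j channels are open and T the duration analyzed.

Fourth, she should express each patch's inhibition as 1 − NPo(20-HETE)/NPo(control). Fifth, she should repeat that calculation for the vehicle patches and compare the groups, counting patches rather than individual openings as observations and allowing for patches that share an animal. Finally, she should inspect washout. Recovery argues against rundown, although lipids can leave membranes slowly.

A decline beyond that seen with vehicle would show that 20-HETE inhibits these channels at the chosen voltage and calcium concentration. Whether angiotensin II uses this route in an intact cell would require a separate experiment.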